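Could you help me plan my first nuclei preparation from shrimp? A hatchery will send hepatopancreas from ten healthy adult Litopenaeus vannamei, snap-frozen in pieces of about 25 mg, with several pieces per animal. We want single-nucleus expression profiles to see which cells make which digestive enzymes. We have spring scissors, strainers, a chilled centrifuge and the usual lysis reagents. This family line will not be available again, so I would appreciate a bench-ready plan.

Release the nuclei mechanically, with no detergent. The customary Tween-20 extraction has a record at the bench of leaving this tissue's nuclei too degraded to use, while scissors and pipetting alone give round, intact-looking ones. Detergent is not the proven cause, and the gland's enzymes or rough treatment may matter, so have everything chilled and ready.

Your stock is 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Make mincing buffer from 2 mL of stock, 1.86 mL of nuclease-free water and 20 µL of 2% BSA. Make wash buffer from equal volumes of stock and nuclease-free water, with RNase inhibitor at 40 U/mL.

Take one piece off dry ice and let it thaw only in 1 mL of mincing buffer on ice. Snip it finely for 60 seconds, then pipette with a P1000 for 30 seconds and a P200 for another 30. Run the suspension through a 40 µm strainer followed by a 20 µm one. Rinse the well and both strainers with 1 mL more mincing buffer, add 3 mL of wash buffer, and pellet for five minutes at 500 g and 4°C. Resuspend in 20 µL of wash buffer per milligram, which is 500 µL for your pieces. In trypan blue you want smooth outlines, and you can tolerate moderate debris.

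Because you cannot get this line again, rehearse on extra pieces from two or three animals. Halve each, treat the halves identically apart from 0.03% Tween-20 in one, and count intact nuclei per milligram. Stay with plain buffer unless detergent equals or beats it.

The microscope cannot tell you whether a library will work, so next check RNA quality and sequence a small pilot. A usable result may have just a few hundred genes per nucleus. Process all ten animals once that pilot passes, holding back a piece from each.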